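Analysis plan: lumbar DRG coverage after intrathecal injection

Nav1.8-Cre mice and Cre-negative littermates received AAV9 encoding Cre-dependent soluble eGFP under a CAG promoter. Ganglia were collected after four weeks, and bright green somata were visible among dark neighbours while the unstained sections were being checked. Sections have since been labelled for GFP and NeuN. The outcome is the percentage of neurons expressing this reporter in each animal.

We will score the immunostained sections directly. Protein-based counting becomes unreliable when each neuron holds very little tag, as can happen with virally delivered membrane channel fusions such as GluCl. Those cases call for in situ hybridisation. This vector makes soluble eGFP, which fills the soma and was already distinct before staining, so an RNA assay is unnecessary.

An analyst blind to genotype will outline NeuN-positive profiles containing a nucleus, using sections spaced to avoid counting a cell twice. All images will share the same acquisition settings. One GFP cutoff, derived from identically stained uninjected tissue, will be applied throughout. Coverage will equal GFP-positive neurons divided by all neurons examined, with a target of at least 300 per animal. We will summarise it by group, treating the mouse as the experimental unit.

The injected Cre-negative littermates will provide the estimate of leak, and soma sizes will indicate whether labelling fits the expected population. Conclusions will apply to this reporter, since a different cargo may express differently.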